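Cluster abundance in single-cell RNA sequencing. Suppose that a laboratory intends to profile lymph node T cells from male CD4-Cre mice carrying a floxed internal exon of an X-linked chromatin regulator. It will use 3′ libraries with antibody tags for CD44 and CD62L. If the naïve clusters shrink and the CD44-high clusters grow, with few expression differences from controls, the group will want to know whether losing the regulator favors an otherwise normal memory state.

Determine from genomic DNA whether the enlarged populations actually carry the deletion. From the sequenced cohort, sort naïve, CD62L−CD44+ and CD62L+CD44+ cells of both CD4 and CD8 lineages, and run a PCR that separates floxed and deleted alleles.

A library's label gives only the genotype of the mouse. Where naïve cells are lost, undeleted cells can fill the CD44-high compartment, even in young animals, and yield clusters that resemble controls. Reads from the 3′ end usually miss an internal exon, so they do not reliably identify these cells.

For a mixed fraction, the first approach to try is qPCR of the floxed exon, normalized to an unaffected locus and then to Cre-negative floxed male cells. The retained allele fraction is r = 2^(−ΔΔCt). With one gene copy per cell, r also estimates the undeleted cell fraction, and the mutant count is the total multiplied by (1 − r).

Consider altered differentiation or homeostatic expansion for fully deleted populations. Where escapees account for the enlarged clusters, conclude that the mutants failed to persist or compete.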